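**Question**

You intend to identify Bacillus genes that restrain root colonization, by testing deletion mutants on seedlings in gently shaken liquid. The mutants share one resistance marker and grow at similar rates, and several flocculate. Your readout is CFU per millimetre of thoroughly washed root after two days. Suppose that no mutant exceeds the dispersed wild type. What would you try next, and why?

**Model answer**

I would first examine what the assay rejects as background. If that contains real signal, and more for some subjects than for others, those subjects are undercounted. In sequencing surveys of food bacteria, discarding reads from a second, related gene shrinks the apparent abundance of species that yield mostly that gene.

The rejected material here is whatever washes off. Flocculating mutants may carry their extra cells in thick, easily sheared biofilm, so the very genes sought could be dismissed. Sequence reads can be restored, but discarded cells cannot.

I would therefore retest these mutants, since washed-root CFU can underrate them and further washing would increase the error. Every root would get two slow dips, with spares photographed on either side of the rinse. I would also pair at least six colonized seedlings per strain with sterile seedlings in fresh medium, and count the new roots after 48 hours of shaking. A mutant that loses visible biofilm yet out-spreads the wild type remains a candidate.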